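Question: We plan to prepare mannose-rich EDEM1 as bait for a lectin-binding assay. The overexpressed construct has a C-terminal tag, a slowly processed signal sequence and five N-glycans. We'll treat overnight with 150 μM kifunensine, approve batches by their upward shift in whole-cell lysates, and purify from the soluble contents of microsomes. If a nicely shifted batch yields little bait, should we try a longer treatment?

Best answer: Your batch test accepts anything of the right size. Such tests overestimate the desired product whenever a related form has a similar mass. In beer analysis, an infection marker can be mistaken for the plant compound coumaroylserotonin because moving one oxygen leaves the mass unchanged.

Your shifted band might include EDEM1 that has kept its signal sequence, which adds about as much as the mannose would. That form is membrane-anchored, so you could be approving protein that your purification discards.

After prolonged kifunensine, EDEM1 retains a shift even once its N-glycans are gone, so the shift doesn't certify mannose content. Delayed signal cleavage is plausible but unproven. Before extending treatment, compare denatured control and treated lysates with and without complete PNGase F digestion.

If a gap survives, incubate microsomes in 0.1 M sodium carbonate, pH 11.5, for 30 minutes on ice, then ultracentrifuge through a sucrose cushion. Calreticulin should be released and calnexin should pellet. A retained anchor should put a larger share of treated EDEM1 in the pellet. Because aggregates also sediment, check solubility separately in 1% Triton X-100, and confirm signal retention by N-terminal mass spectrometry.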